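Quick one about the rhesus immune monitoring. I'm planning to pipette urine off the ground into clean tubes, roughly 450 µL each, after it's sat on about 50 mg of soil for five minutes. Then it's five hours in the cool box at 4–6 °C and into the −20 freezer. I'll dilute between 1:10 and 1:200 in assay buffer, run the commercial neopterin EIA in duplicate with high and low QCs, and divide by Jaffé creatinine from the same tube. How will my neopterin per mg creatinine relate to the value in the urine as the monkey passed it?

The detail that catches my eye is the soil contact, because creatinine correction handles dilution but wouldn't rescue you if soil added or removed one analyte selectively. You have about one part soil to nine parts urine for five minutes, so the question is what that much soil can do in that time.

It has very little to add, since urine is far richer in both compounds than ordinary soil. Adsorption should be slight too. Both molecules are small, polar and mostly uncharged at the usual pH of macaque urine, and the abundant urinary salts compete for exchange sites on clay. Soil microbes can break them down, but appreciable losses would take hours to days in the warm. You're drawing the liquid off within minutes, chilling it and freezing it the same day.

As for the assays, whatever leaches out gets diluted another 10 to 200 times in buffer before it meets the antibody. Urinary creatinine is typically millimolar, so traces of soil colour or other Jaffé-reactive material will contribute little beside it. None of these routes looks likely to move the ratio beyond ordinary assay scatter, and both analytes will keep for five hours at 4–6 °C and then for months at −20 °C. Just handle the tubes as usual for neopterin, keeping them dark and spinning down any grit.

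So your neopterin per mg creatinine should be essentially the value in the urine as passed, within normal measurement error of roughly 10–15%, with no meaningful shift in either direction. Use a dilution that falls in the reliable part of the standard curve, and correct each assay for its own dilution before dividing. You can treat these samples as you would clean catches, and the severalfold rises that come with strong immune activation will stand out clearly.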